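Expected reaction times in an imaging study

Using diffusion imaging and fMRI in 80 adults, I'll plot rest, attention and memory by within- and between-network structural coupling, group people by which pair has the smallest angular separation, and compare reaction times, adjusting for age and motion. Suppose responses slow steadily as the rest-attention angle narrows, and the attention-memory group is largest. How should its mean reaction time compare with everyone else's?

Let's follow one participant through the scanner. She settles, rests, waits for instructions and then performs each task. Her white matter stays fixed while her functional coupling adjusts over seconds to minutes, so scans lasting several minutes should mostly capture the intended states. If her attention pattern stays close to rest, her angle is narrow and, on our premise, she responds slowly. Drowsiness during the waits could cause both, but that would change our explanation of the trend without reversing it.

Now we sort her by her smallest angle. Could that impose artificial groups? We may be slicing a continuum, and near ties could land either way, but the rule still selects on the angle that predicts speed. In the attention-memory group, the rest-attention angle is never the smallest, so it tends to be wide. Everyone else includes all those for whom it is the smallest. Borderline assignments would blur this contrast, and we don't need natural clusters for the means to differ.

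We also have the rest-memory group, whose rest-attention angles can be wide and whose responses can be fast. To reverse the comparison, they would need to be numerous and fast enough to outweigh the slow rest-attention group, and nothing given suggests that.

So we expect the attention-memory group to have a shorter mean reaction time than everyone else combined, with the clearest advantage over the rest-attention group. Being largest makes its mean more precise, while the size of the gap depends on the slope and the groups' mean angles.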